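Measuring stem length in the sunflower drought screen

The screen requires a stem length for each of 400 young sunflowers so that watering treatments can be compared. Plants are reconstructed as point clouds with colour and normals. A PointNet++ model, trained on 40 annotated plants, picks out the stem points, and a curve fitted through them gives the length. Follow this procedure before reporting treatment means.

1. Tune the segmentation first, because missed stem points shorten or break the fitted curves. Set aside validation and test plants from every treatment.
2. Record heights, scale to unit height and compute normals, preserving clean surface directions.
3. Add fresh, independent, unclipped Gaussian noise to every coordinate at each training load. Retain the original colours, normals and labels so that reliable cues remain.
4. Try standard deviations of 0, 0.02, 0.04, 0.08 and 0.12. Sensor-sized noise may achieve almost nothing, while shape-destroying noise of 4-11% of height can add about 15 points of stem F1, probably by discouraging memorised positions.
5. Average validation stem F1 across seeds, since stems determine the trait. Select within the plateau, extending the range if necessary, and check that held-out loss no longer rises.
6. Segment clean clouds and restore their scale before fitting curves, because the noise belongs only in training.
7. Check stem F1 and hand-measured lengths on the test plants before comparing treatments. Support for these settings is limited, and better labels do not guarantee unbiased lengths.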